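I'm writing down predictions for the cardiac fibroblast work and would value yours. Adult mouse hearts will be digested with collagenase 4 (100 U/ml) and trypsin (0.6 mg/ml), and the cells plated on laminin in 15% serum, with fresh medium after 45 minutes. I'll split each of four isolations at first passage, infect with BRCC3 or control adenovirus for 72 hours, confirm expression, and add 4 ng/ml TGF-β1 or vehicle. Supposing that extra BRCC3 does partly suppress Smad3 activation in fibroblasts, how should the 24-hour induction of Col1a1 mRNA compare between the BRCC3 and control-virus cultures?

TGF-β1 induces Col1a1 substantially through Smad3, so the prediction depends on whether the preparation leaves responsive fibroblasts.

Laminin can retain myocytes and some endothelial cells, and macrophages also attach quickly. However, adult myocytes do not survive passage, while serum favours fibroblast expansion. The remaining contaminants make little Col1a1 and are shared between arms of each split isolation, so they are unlikely to alter the comparison.

Stiff plastic and 15% serum also promote myofibroblast activation, raising baseline Col1a1. Erasing the comparison would require near-saturation of the response, but serum TGF-β is mostly latent and first-passage cells generally remain responsive. A narrower induction window is more likely, and reducing serum equally before stimulation would widen it.

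Trypsin can clip surface receptors, but these are replaced days before stimulation, and both arms receive the same digestion.

Col1a1 should therefore rise in both cultures at 24 hours, but less with BRCC3 than with control virus. As a rough illustration, a twofold control induction might fall to about 1.5-fold, each measured against its own virus-matched vehicle. Partial Smad3 suppression should blunt the response without abolishing it. Normalised expression should also be reported for all four conditions, because BRCC3 may lower the baseline by dampening autocrine signalling.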